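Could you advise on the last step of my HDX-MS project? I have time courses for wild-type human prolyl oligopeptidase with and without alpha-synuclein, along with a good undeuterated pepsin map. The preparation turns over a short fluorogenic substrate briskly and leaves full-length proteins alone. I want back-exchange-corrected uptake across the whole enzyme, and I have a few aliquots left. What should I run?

Ordinarily you would leave one aliquot in 6 M deuterated guanidine for hours, but that assumes instant inactivation. Despite sparing other proteins, your enzyme can cut itself during that incubation, erasing peptides with proline or alanine.

Use two aliquots. While they are still folded, saturate one with a tight-binding active-site inhibitor, confirm inhibition, and mock-treat the other. Then deuterate both. Correct susceptible peptides using the inhibited aliquot. Covalent inhibition can conceal the catalytic peptide, so seek that in the mock. Nobody has established how large the losses are, so compare both with your map.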